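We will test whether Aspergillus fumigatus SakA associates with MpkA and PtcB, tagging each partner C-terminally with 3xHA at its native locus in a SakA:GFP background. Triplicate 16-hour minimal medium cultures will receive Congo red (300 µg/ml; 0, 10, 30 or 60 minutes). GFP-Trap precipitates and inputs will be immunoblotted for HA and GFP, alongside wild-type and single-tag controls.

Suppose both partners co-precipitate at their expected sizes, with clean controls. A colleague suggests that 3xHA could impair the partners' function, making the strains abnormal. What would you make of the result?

Let's ask what each addition could do besides its job. The 3xHA tag adds a few kilodaltons and could disturb a C-terminal contact or reduce activity. To overturn a positive result, though, it would have to create an association with SakA for two different proteins. A damaging tag more usually loses an interaction. With native-locus expression and products of the expected size, we have little reason to suspect that artefact. Comparing growth and Congo red sensitivity with the parent would readily expose serious MpkA impairment, which matters most if we interpret the timing closely.

Next we have the beads, tubes and antibodies, which could retain or detect proteins nonspecifically. The clean HA-only controls exclude appreciable background binding, and the SakA:GFP-only control excludes a cross-reacting band. Binding to GFP itself remains possible but is unlikely.

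Congo red can also stick to proteins, but most is discarded with the medium or remains on wall debris. Widespread dye-induced aggregation should also dirty the treated single-tag controls.

We would conclude that SakA associates with both MpkA and PtcB at the times where they co-precipitate. The tag concern doesn't overturn that, although co-precipitation doesn't establish direct binding or a single complex containing all three.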